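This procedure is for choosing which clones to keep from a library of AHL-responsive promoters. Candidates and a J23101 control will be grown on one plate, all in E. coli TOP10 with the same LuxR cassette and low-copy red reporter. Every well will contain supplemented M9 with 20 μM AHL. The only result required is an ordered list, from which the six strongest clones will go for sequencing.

1. Fill all wells, including the control, from one batch of inducing medium. LuxR plus this much AHL cuts J23101 output by about three quarters, so work that needs standard Relative Promoter Units or a dose-response curve uses a solvent-only reference. This screen only orders clones at a single dose, so identical treatment is fine.

2. Follow fluorescence F and optical density OD, and subtract their backgrounds so that the medium does not contribute to the scores.

3. Average S = (dF/dt)/OD over exponential growth. This prevents a denser culture from passing for a stronger promoter.

4. Divide each candidate's S by the same mean control value, C. For any two clones, (S₁/C)/(S₂/C) = S₁/S₂, so a lowered C alters neither their order nor the fold difference between them.

5. Head the score column "relative to J23101 with LuxR and 20 μM AHL," so that later readers know what the scale means.

6. Sort the scores from highest to lowest, and send the top six clones for sequencing.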